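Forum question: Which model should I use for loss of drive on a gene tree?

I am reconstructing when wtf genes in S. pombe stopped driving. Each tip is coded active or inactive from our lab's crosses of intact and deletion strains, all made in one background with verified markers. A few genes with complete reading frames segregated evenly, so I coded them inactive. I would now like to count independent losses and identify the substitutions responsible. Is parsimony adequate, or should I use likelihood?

Best answer: Check those inactive tips first, because either method will turn miscoded tips into false losses. An active driver also segregates evenly when both parents carry a fully effective antidote to it. Gene conversion in a routine cross can create one from a paralog, even within a single lab background.

For each gene, rank its paralogs by protein similarity to its poison, putting antidote-only copies first and keeping imperfect matches. Thaw the two parents actually crossed, and sequence the target and candidates in full using unique flanking primers. Compare the alleles with their references, each other and the driver, looking especially for copied last-exon tracts and changed repeat counts.

Where you find a suspect, repeat the cross with verified stocks or with that locus deleted from both parents. Restored drive means the tip is active. The frequency of these conversions is unknown, and sequence alone proves nothing, so this comparison matters.

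If segregation stays even, test a single integrated copy in a divergent isolate against an empty-vector control, since unrelated suppressors escape the screen. Code tips as unknown until then, and fit your model afterward.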